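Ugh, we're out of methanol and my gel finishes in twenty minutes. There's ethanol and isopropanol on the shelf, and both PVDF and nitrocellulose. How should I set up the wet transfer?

Use ethanol in place of methanol, volume for volume. It works well with either membrane, so stick with the one you normally use for this antibody.

- For 1 L of buffer, mix 100 mL of 10× Tris-glycine transfer stock, 700 mL of cold water and 200 mL of ethanol. From powder, use 3.03 g Tris and 14.4 g glycine per liter. Either 95% or absolute ethanol is fine, preferably undenatured. Make it now and put it on ice, since it warms on mixing.
- Wet PVDF in neat ethanol for about 30 seconds until evenly translucent, rinse in water, then soak in buffer for five minutes. Nitrocellulose goes straight into buffer, because neat alcohol can damage it.
- Equilibrate the gel for 5 to 10 minutes. Stack from the black (negative) side: sponge, paper, gel, membrane, paper, sponge. Roll out any bubbles.
- Run your usual settings, typically 100 V for 60 to 90 minutes in a mini tank with an ice pack and stir bar, or 30 V overnight in the cold room.

For targets above about 120 kD, drop to 10% ethanol to help them leave the gel. If your ethanol is denatured, use 10% isopropanol instead. Check the membrane with Ponceau before blocking, and if the lanes look even, carry on as normal.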